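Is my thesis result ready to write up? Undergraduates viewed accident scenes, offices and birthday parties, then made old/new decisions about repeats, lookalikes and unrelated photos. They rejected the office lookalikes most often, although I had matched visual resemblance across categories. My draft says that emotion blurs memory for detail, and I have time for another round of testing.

Your draft could have the ranking backwards. An office lookalike gets rejected when someone notices a difference, but also when it fails to remind them of any office they saw. Matching resemblance cannot distinguish those cases.

Run the next round with "old," "similar" and "new," explaining that "similar" means resembling a studied photo. For each person and category, subtract the proportion of unrelated photos called "similar" from the proportion of lookalikes called "similar," and compare those scores. If offices lead only in "new" answers, their apparent advantage probably reflects failed retrieval.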